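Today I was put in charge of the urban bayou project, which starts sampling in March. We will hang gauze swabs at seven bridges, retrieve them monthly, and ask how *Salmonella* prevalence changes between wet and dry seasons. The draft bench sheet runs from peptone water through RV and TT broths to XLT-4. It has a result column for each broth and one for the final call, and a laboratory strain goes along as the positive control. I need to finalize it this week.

What catches my eye is that both result columns depend on a selective broth, and these cells are coming out of surface water. RV and TT can fail together even though the pre-enrichment contains *Salmonella* that would grow on a plate. Such failures can persist for months, so I could mistake them for a wet-versus-dry difference. Our well-fed control would look fine throughout.

The sheet needs a column for a direct plate. Here is how I want the BSL-2 work to run.

On day one, each swab goes into 100 mL buffered peptone water with novobiocin at 40 mg/L and shakes at 42°C for 20–24 hours.

On day two, I streak that culture straight onto XLT-4, before storage can cost me any cells. I also put 0.1 mL into 10 mL RV and 1 mL into 10 mL TT for 20–24 hours, with TT at 37°C and RV at the standard 42°C. If we can stock semisolid RV for the whole project, it gets 0.1 mL too, for 20–24 hours at 37°C.

On day three, each broth and any spreading growth on the semisolid medium gets a separate XLT-4 plate. All XLT-4 plates stay at 37°C, with readings at 24 and 48 hours. I then purify up to three suspects and confirm by agglutination or PCR.

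One confirmed isolate from anywhere makes the swab positive. Nobody writes "not detected" until every column, including the direct plate, is negative. If amplicon serotyping fails on a direct-only positive, it stays positive with the serovar missing.

I don't know how much we will gain. Support for this is slim, cell stress is only a proposed cause, and our RV temperature may change the yield. So I will keep the broths, fix the routes from March onward, and track the monthly share of all positives that both broths missed. Then I will compare seasons with and without those swabs.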